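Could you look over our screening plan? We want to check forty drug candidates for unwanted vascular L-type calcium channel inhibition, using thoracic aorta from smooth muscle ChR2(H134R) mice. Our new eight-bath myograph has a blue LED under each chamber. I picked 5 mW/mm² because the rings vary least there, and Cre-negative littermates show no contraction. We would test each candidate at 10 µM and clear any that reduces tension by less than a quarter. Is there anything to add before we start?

Please change the intensity first, because your rule could clear nifedipine itself. At several mW/mm², expect complete L-type block to remove only a small part of the force. The likely explanation, based on pharmacology alone, is that ChR2 lets in enough calcium to replace the native channels. Long exposures also alkalinize the cells through its proton conductance. Your littermates have no ChR2, so they are silent on both points.

Here is how I would set up the screen.

1. Meter the 470 nm light at ring height in all eight baths. You need reliable output as low as 0.01 mW/mm², which may take neutral density filters.
2. Build a tension curve spanning 0.01 to 7 mW/mm², with plenty of levels beneath 0.2. Leave the light on for around seven minutes per level to reach the plateau.
3. Build a matching curve in 1 µM nifedipine, and make sure that this treatment all but eliminates contraction to KCl.
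4. Fit T = Tmax/[1 + (EL50/I)^s] to each. Here I is light intensity, EL50 gives half of Tmax, and s sets the slope.
5. Plot 1 − T(nifedipine)/T(untreated) against intensity, and find the highest intensity where it remains 0.95 or better. Let this decide your setting, ahead of signal size.
6. Pick a level safely beneath it. Something near 0.05 mW/mm², with roughly a third of full force, is plausible for aorta, but your line and rig may differ. Go beyond 0.1 only if you have confirmed stable intracellular pH.
7. Use fresh rings for the candidates and reserve one bath for nifedipine. If that ring still contracts appreciably, turn the light down and repeat the run.

Before clearing a candidate, check that blue light does not degrade it. Follow up positives with calcium current measurements, since drugs aimed at TMEM16A, TRPM channels, or IP3 receptors can also weaken these contractions.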